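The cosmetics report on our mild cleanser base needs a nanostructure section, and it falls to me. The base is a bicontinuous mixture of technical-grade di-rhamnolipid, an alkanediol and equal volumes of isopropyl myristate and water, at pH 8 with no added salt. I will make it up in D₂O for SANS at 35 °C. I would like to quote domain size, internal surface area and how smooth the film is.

Salt-free at pH 8 is the detail that matters. Under those conditions, a broad shoulder replaces the Porod region, so a forced tail fit would give me nothing reportable.

Adding salt would make a different microemulsion. Even then, good fits give low roughness and an area high against the peak estimate, 14φ(1−φ)/d for oil fraction φ and period d, so I would call both apparent.

I'll correct for multiple scattering, which lowers the correlation length ξ, and fit the peak with Teubner–Strey. My report will show the shoulder, withhold area and roughness, and give ξ and the domain size d/2.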